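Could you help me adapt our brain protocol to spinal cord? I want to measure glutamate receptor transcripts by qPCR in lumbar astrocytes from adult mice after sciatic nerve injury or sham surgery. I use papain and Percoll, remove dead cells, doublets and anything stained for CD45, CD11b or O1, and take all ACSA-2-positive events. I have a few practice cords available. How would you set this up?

Many of your target transcripts are abundant in neurons, so a little neuronal carryover could dominate the answer. In adult brain, taking all positives admits ACSA-2-intermediate events that contain neuronal and endothelial RNA despite every exclusion you list. The death of neurons during digestion offers no guarantee, since pieces lacking nuclei can score as viable. Restricting the sort to ACSA-2-high cells leaves both signals very low in brain, but you will need to establish that for cord.

1. Retain your upstream gates, and outline the high and intermediate populations separately.
2. Overlay them on forward and side scatter, looking for distinct distributions to guide the dividing line.
3. From practice cords, including injured animals, save unsorted suspension, a high-only fraction and an all-positive fraction.
4. Assay Slc1a2 for astrocytes, Syt1 and Snap25 for neurons, and Tie1 for endothelium. Narrow the high gate if the last three remain poorly depleted.
5. Use that gate for both surgical groups.

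Injury might alter ACSA-2 staining, so check whether the bright population shifts. A strict gate could otherwise discard astrocytes that have become dimmer.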